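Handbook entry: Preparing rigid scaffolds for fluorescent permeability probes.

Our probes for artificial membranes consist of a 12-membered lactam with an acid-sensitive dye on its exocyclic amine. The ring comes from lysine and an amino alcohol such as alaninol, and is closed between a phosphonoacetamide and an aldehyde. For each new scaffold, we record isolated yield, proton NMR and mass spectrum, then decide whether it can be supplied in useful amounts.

A quick attempt can wrongly condemn a good scaffold. The chain with two NH amides often closes poorly, and adding 2,4-dimethoxybenzyl (Dmb) to the central amide to fold it can abolish closure. That site adjoins the aldehyde's α-carbon, so its bulk probably obstructs attack. Dmb belongs on the lysine ε-nitrogen.

1. Treat Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, and collect the solid. This step matters most, because it fixes Dmb away from the future aldehyde. Use Cbz, since Boc precursors close less well.
2. Acylate with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane. This comes second because reductive amination needs the free amine.
3. Attach the amino alcohol with PyAOP and DIPEA. The amine reacts preferentially, so leave the hydroxyl unprotected.
4. Generate the aldehyde with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes. Wash with thiosulfate and bicarbonate to remove oxidant and acid.
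5. Feed the crude aldehyde over two hours into Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, reaching about 5 mM. Stir overnight at room temperature. Slow addition and dilution discourage dimers.
6. Look for a vinyl coupling near 15 Hz to establish the E-alkene. Check the mass too, because a dimer can show similar signals. If aldehyde remains, review the crowding around it.
7. Cleave Dmb and Cbz in 9:1 TFA/thioanisole at 50 °C for four hours. Aqueous TFA with triisopropylsilane leaves a stubborn trace of N-benzyl impurity.
8. Attach the dye last, so that it never meets the acid.

The placement rule rests on little direct comparison. For another ring size, try both Dmb positions and an unsubstituted control on a small scale, beginning with the amide farther from the aldehyde.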